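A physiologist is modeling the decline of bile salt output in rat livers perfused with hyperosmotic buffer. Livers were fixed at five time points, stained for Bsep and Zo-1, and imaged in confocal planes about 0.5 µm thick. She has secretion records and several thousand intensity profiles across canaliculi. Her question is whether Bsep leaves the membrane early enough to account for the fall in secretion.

Each profile records fluorescence from a thin slab cut through a tiny channel. Bsep occupies the channel's wall and microvilli, while tight junctions seal its two edges.

At the center, brightness therefore depends both on Bsep per unit of membrane and on how much membrane the slab happens to contain. Open lumen looks like transporter loss. Center/cytoplasm ratios and inside/total fractions inherit this ambiguity, which could hide an early change and make retrieval seem late.

Two equally bright Zo-1 peaks, however, locate membrane within the slab. Select such profiles, and define M as the Bsep summed in 0.5 µm windows centered on both peaks.

Retrieved Bsep enters the neighboring cytoplasm. Define N as the next 0.5 µm outward and F as a deeper 1 µm window, again adding both sides. Retrieval shifts signal from M toward N and F, so M/(N + F) falls, and the center never enters the calculation. Average this per liver and compare its time course with secretion.

The optical argument is plausible but untested, so verify the decrease in livers with established retrieval.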